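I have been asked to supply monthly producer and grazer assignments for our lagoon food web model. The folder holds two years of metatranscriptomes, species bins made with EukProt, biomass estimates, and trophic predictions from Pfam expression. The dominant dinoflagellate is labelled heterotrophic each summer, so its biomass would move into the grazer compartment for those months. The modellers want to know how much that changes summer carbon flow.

The carbon estimate will rest on that summer label, and the label rests on one database. Transcripts without a close reference never enter the bin, and the classifier reads their absence as zero expression. A different reference could remove the switch altogether. Resampling reads would tell me nothing about that.

So I will first search the same proteins against PhyloDB with identical settings, after checking that it covers this species and noting shared source transcriptomes. I will rebuild the Pfam profiles, apply the training scaler, classify those meeting the completeness rule, and line up the two calendars.

Next I will total transcripts per million by KEGG pathway in each bin. Do photosynthesis and carbon fixation fall in summer relative to digestion, fatty acid degradation and autophagy? Even that would only suggest feeding, because phototrophs also run catabolism.

If the switch survives both checks, I will pass it on as a prediction awaiting ingestion measurements. Otherwise I will mark it unresolved and ask for carbon flow under both assignments.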